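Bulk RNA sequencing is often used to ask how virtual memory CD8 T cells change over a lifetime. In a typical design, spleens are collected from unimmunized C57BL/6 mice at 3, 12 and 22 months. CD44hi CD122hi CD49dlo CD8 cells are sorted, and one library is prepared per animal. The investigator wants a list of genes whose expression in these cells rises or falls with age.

A library averages everything in the collection tube, and this sort collects two populations. Alongside Ly49− virtual memory cells (TVM) lies a substantial group of Ly49+ regulatory cells (CD8 Tregs). Tregs peak at about 10–12 months and then decline, while TVM continue to accumulate. Changing proportions can therefore masquerade as gene regulation. Aging Tregs also raise their expression of NK receptor genes such as *Klrk1*, which may be wrongly credited to TVM. Genotype comparisons suffer similarly, since only TVM appear to require T-bet.

The populations must be separated before lysis, as follows.

1. Assign a dedicated channel to anti-Ly49C/F/I/H, clone 14B11. For stricter exclusion, include Ly49A and Ly49G2, which mark some cells that this clone misses.
2. Select live singlet CD3+ CD8β+ lymphocytes, followed by CD44hi cells and then CD122hi CD49dlo cells.
3. Place the Ly49 boundary using naive CD8 cells as the negative reference and NK cells as the positive reference.
4. Collect Ly49− and Ly49+ cells into different tubes at every age, and prepare separate libraries. This step matters most.
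5. Record each animal's Ly49+ share of the gate, f. Calculate TVM frequency as gate frequency × (1 − f), and report cells per spleen too.
6. Stain a fixed aliquot for Helios, which should be strongly enriched among Ly49+ cells. Foxp3 does not identify these Tregs.
7. Test for age effects within each fraction, allowing extra animals beyond 20 months, when individuals vary widely.

The Ly49+ libraries represent a Treg-enriched population, because they include Helios− cells of unresolved identity. Libraries already made without the split support statements only about the combined population.

This scheme rests on C57BL/6 spleen data, and agreement among laboratories is incomplete. Check the Ly49 and Helios pattern in a few of your own mice at each age before committing to sequencing.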